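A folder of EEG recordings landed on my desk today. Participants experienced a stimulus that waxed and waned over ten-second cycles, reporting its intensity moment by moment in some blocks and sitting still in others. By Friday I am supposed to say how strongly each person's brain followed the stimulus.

What else repeats every ten seconds? The reporting does, and it can generate harmonics while leaving the fundamental nearly unchanged. That rules out my usual harmonic sum.

I'll strip out recurring brief responses first, since they can pass for an oscillation, then measure log power at 0.1 Hz minus the mean of the adjacent bins. With sound, nothing reliable may remain, and I would say so. A harmonic earns inclusion only by surviving in the still blocks, where I'll estimate it. This rests on little evidence, so I'll compare the fundamental between blocks too.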